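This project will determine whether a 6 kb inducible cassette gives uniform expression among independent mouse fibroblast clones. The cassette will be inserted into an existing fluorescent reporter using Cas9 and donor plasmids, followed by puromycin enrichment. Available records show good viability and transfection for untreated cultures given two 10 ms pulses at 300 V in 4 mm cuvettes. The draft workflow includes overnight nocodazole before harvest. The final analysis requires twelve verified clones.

Clone recovery will be established before expression is analyzed. The existing viability records do not apply to arrested fibroblasts, most of which may die at 300 V. Using that setting unchanged could leave too few independent clones to estimate variation.

1. Every pilot cuvette will contain about two million cells and 20 µg of plasmid in 250 µl of Opti-MEM. DNA will be ethanol-washed and near 2 µg/µl, which favors survival with large plasmids. The two 10 ms pulses will be 10 seconds apart.

2. The pretreatment arm will receive 0.7 µg/ml nocodazole for 15 hours. Its provisional setting will be 250 V, at which most cells should survive, with 225 and 300 V also tested.

3. Next-day survival will equal live pulsed cells divided by live cells in an equally seeded, equally treated, unpulsed control. We will select the voltage giving the most live transfected cells.

4. Because pretreatment is expected to add little knock-in, a second arm will use untreated cells at 300 V with 70 µg/ml nocodazole in the cuvette. The 250 µl will include 7 µl of 2.5 mg/ml stock. This is intentionally 100 times the culture dose, as much lower doses may do nothing. Cells will be plated without drug and refed after 15–18 hours.

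5. A control arm will receive 7 µl of DMSO instead. Cuvette delivery may roughly quadruple apparent knock-in, but support is limited to one reporter line and findings vary among laboratories. This control will decide whether we adopt it.

6. Editing will be scored at about ten days. Clones will qualify only after PCR and sequencing across both junctions, since deletions can abolish fluorescence and resistance can persist without correct insertion.

7. Production will use the condition yielding the most verified clones per input cell. We will then report the between-clone coefficient of variation in induced expression.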